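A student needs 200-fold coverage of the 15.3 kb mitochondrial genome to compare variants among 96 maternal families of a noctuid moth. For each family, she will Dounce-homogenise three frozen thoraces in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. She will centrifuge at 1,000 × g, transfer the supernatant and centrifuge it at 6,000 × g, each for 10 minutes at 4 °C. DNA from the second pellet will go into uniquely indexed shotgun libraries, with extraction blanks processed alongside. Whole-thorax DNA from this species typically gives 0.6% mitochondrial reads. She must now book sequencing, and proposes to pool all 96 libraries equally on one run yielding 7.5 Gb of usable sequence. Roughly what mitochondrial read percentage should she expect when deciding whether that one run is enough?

Covering 15.3 kb at 200-fold in 96 families takes about 294 Mb of mitochondrial sequence, or 3.9% of the run. That requires about 6.5-fold enrichment over whole thorax with perfect pooling, and nearer tenfold if the weaker libraries are also to reach the target.

The two spins can provide this only if nuclear DNA sediments in the first and mitochondrial DNA in the second. Freezing threatens both. Ice damages nuclei, and homogenising in EDTA without magnesium further encourages them to release chromatin. Fragments can remain suspended at 1,000 × g, then stick to membranes and come down at 6,000 × g. With no wash, gradient or nuclease step, that DNA enters the library.

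Meanwhile, flight muscle mitochondria are large and packed between myofibrils, so some will be discarded with the first pellet. Others, broken by thawing, may release their DNA into the final supernatant. The second pellet can therefore be rich in mitochondrial membranes while its DNA remains overwhelmingly nuclear.

The starting ratio shows how little carryover is needed, since there are about 166 parts of other DNA for each mitochondrial part. Suppose she recovers a third of the mitochondrial DNA and removes 90% of the rest. She then has 0.33 parts against 16.6, or about 2%. To reach 3.9% at that recovery, she must remove about 95%. These recoveries are illustrative, but they show how an apparently good separation can fall short.

Other concerns matter less. Using thoraces avoids most gut contents, and the blanks should reveal reagent contamination. Nuclear copies of mitochondrial sequence could confuse individual variants, but are unlikely to add much to the read count. Simply adding DNase would be an uncertain rescue, because it would also enter damaged mitochondria.

She should plan on roughly 2% mitochondrial reads, which gives about 100-fold coverage per family. I am unsure of the exact figure, and anything from almost no enrichment to around 5% would be unsurprising, but I expect one run to fall short. She should budget for two to three runs, and sequence a few trial preparations shallowly to fix the number before committing all 96.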